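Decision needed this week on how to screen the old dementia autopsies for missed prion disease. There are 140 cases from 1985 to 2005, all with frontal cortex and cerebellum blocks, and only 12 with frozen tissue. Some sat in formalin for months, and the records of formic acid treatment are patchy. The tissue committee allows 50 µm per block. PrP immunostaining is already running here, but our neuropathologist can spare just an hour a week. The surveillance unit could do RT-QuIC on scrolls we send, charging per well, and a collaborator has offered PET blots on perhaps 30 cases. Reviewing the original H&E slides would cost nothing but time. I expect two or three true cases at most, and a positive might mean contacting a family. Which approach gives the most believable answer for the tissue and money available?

Screen all 140 by PrP immunostaining, and reserve PET blots and RT-QuIC for confirmation. Long fixation and formic acid both reduce seeding, so negative RT-QuIC on scrolls would be hard to trust, and even 98% specificity would give about as many false positives as true cases.

1. Cut one 4 to 5 µm section from each block, with fresh blades and prion precautions, leaving the rest of the allowance for confirmation. Check your retrieval first on a long-fixed positive, which the surveillance unit may supply.
2. Have a trained colleague read the 280 slides and the original H&Es, flagging deposits or spongiform change. H&E alone can miss subtle cases.
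3. Give the neuropathologist the flagged cases and a random tenth of the negatives, which should fit into two or three months.
4. Use the PET blots for positives, equivocal cases and negatives with suspicious histology or a rapid course, then for the longest-fixed cases.
5. Send anything still suspicious to the surveillance unit, with frozen tissue for western blot and RT-QuIC where it exists. Otherwise, scroll RT-QuIC is useful support when positive.

Call a case only when two methods agree and the unit has reviewed it. Agree the route to families with the unit and your ethics committee before staining, including genetic counselling, since a case could prove inherited.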